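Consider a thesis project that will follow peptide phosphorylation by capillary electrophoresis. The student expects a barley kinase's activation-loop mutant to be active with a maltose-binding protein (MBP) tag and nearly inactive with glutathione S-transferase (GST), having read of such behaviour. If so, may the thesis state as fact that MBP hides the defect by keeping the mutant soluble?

First compare both fusions against their wild types in one equimolar time course, with kinase-dead controls, and repeat with fresh protein. Otherwise the tag is confounded with the preparation and the run. Even for Arabidopsis SnRK2.6 Y182F, where this split is known and wild type works with either tag, the cause is unknown. MBP does improve solubility, but masking is only a possibility and must be worded as one. The thesis should call a reproducible split construct-dependent, treat the mutant as impaired, and make no claim of dispensability without rescue in barley.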